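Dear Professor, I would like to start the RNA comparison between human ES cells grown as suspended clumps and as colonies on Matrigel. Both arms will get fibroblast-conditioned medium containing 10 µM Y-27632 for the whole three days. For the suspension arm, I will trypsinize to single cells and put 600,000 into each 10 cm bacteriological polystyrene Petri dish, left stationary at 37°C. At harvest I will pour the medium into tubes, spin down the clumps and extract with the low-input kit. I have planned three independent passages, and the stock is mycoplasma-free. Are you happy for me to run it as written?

Is anything wrong with the basic design? Three independent passages are a reasonable start, and mycoplasma is excluded. Will single cells survive trypsin? Y-27632 should rescue enough for a low-input kit. It will alter transcription too, but both arms receive it throughout.

Will the suspended cells actually stay suspended? Bacteriological polystyrene is poorly adhesive, but it still adsorbs protein. What does conditioned medium bring besides growth factors? It carries matrix proteins secreted by the fibroblasts, including fibronectin. These can coat the dish. What does Y-27632 do besides keeping cells alive? It relaxes actomyosin tension and helps ES cells attach and spread on marginal surfaces. So the medium may supply a coating while the drug helps the cells use it.

Does anything in the plan counter that? I don't see anything. The dishes are stationary, so the cells will settle and rest on the plastic for three days. At roughly 10,000 cells per square centimetre, many will meet the surface before they meet a neighbour. Ordinary embryoid bodies often float well in these dishes, but they usually start as clumps in unconditioned medium.

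Would the harvest reveal the problem? Not necessarily. Pouring leaves attached cells behind. You would collect a selected floating fraction, perhaps enriched for dying cells or recently detached clumps. The low-input kit could still give usable RNA, and you might read that selection as an effect of suspension.

So I would not run it quite as written. I think substantial attachment is likely enough to justify changing dishes, though I can't predict the fraction. Use ultra-low-attachment or poly-HEMA-coated dishes for the suspension arm. Then inspect the bottom under the microscope on day one and after pouring, to confirm that almost nothing has stuck. The rest can stay as planned.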